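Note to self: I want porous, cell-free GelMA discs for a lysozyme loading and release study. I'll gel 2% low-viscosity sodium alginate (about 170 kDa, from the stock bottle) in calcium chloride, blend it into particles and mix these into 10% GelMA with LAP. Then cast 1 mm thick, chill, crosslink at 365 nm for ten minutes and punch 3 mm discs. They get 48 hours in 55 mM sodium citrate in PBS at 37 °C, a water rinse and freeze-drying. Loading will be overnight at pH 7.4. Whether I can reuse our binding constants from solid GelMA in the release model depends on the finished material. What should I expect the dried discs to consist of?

Follow each ingredient through the process. The GelMA becomes a covalent network around calcium alginate particles, and citrate then removes the calcium and liquefies them. It is tempting to conclude that the discs end up as pure GelMA with holes. If they turned out to contain something else, which step would have let it stay?

Incomplete chelation is one candidate, but 55 mM citrate for 48 hours should be ample for a disc 1 mm thick. LAP and its fragments are small enough to wash out, and the rinse should remove most buffer salts. Poor curing is also unlikely in so thin a layer after ten minutes.

The weak step is the assumption that dissolved alginate leaves. Citrate separates the chains without appreciably shortening them. At 170 kDa, each is an extended coil tens of nanometres across, whereas the mesh of crosslinked 10% GelMA is probably nearer ten nanometres or less. The low-viscosity label does not make these small molecules. Particles touching a surface, or connected to it through other particles, can drain. Enclosed ones must empty by chains threading through the gel, which should be slow even over two days.

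You have not specified a particle fraction high enough to ensure connected pores, so retention seems likely, although results differ between labs on whether dissolved alginate stays trapped in GelMA. Microscopy would hardly warn you, because a cavity holding dilute alginate still looks like a pore after drying.

Would the remainder matter? If particles made up 30% of the volume, you would start with about 6 mg of alginate per 70 mg of GelMA. That is little mass, but alginate carries a carboxylate on every sugar, and lysozyme is strongly positive at pH 7.4. It could plausibly increase loading and slow release.

Expect porous GelMA containing a meaningful amount of trapped alginate, mostly as the sodium salt, and do not carry over the solid GelMA binding constants. I am fairly confident that some remains, but cannot predict how much. Check with a uronic acid assay on digested finished discs against a GelMA-only blank, and fit binding on the porous material itself.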